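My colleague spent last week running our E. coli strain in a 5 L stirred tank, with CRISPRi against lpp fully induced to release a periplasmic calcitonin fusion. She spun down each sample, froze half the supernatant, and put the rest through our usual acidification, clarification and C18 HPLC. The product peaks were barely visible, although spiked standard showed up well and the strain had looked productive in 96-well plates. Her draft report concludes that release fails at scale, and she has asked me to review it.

The conclusion is premature, because this preparation can lose almost all extracellular peptide after strong Lpp knockdown in a tank. The cells shed outer membrane vesicles, which probably shield the peptide from acid extraction. Her spike was never inside a vesicle, and the assay can work in plates while failing on reactor samples of the same strain.

She should thaw the untreated halves and heat them, unfiltered, in SDS sample buffer. Several dilutions go on a Tricine gel alongside a purified fusion dilution series and a pre-induction sample. After Coomassie staining, she should quantify the intact band within the linear range. Supernatant titer in g/L equals micrograms in the band divided by microliters of original supernatant loaded.

A clear product band would point to failed recovery, and the gel estimate should then replace her figure, with an immunoblot if identity is doubtful. HPLC is acceptable only after it agrees with the gel, within replicate error, on early, middle and late tank samples. Enclosure remains an inference from one fusion peptide, but her freezer holds what she needs to check recovery.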